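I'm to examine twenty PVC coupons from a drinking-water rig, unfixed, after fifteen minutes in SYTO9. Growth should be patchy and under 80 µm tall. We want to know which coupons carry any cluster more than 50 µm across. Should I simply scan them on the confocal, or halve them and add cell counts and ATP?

I'm applying a reagent to the outside of something dense, and anything it can't reach will go unregistered. Chemical probes understate their effect on a transporter's inner face for that reason, when too little crosses the cell membrane. Clusters even in thin, sparse pipe films can appear hollow, probably from poor dye entry, leaving biovolume unchanged while cells increase severalfold.

For that to mislead me, though, my answer would have to depend on the interior. I'm being asked for outside width. A stained shell is as wide as the solid cluster, so hollowness may well occur without moving any coupon between categories. Counts and ATP would tell me nothing about width, and would destroy half the surface I need to search.

I'll stain as usual, scan the whole coupons, measure clusters from edge to edge, and list those with any above 50 µm.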